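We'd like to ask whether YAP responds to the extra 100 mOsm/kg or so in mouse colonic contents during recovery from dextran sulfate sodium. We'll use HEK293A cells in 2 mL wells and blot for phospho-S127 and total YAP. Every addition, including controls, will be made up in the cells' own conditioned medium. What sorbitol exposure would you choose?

Fresh serum can activate YAP by itself, but your conditioned medium takes care of that.

The real decision is how hard to push when the natural stimulus is modest. A signaling protein with opposing inputs may move one way under a nudge and the other way under a shove. For YAP, the conventional 0.2 M sorbitol or more raises inhibitory phosphorylation. Your colon's increment is at most half that, so convention could have you reporting inhibition where there is activation.

Choose 0.1 M for 20 minutes. This can bring phosphorylation down and target transcription up, by a route that requires OXSR1 and seems not to involve the severe-stress kinase NLK. Add 222 µL of 1 M sorbitol in medium per well, match that volume in controls, and confirm with CTGF and CYR61 transcripts. Because published results are mixed, also compare 0, 0.05, 0.1, 0.2 and 0.4 M at fixed time and density, looking for a dip at 0.1 M and a rise by 0.4 M.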